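An enzymologist would naturally assume that Sirt4 releases one nicotinamide from its cofactor for each acyl group it removes from a peptide. Yet a peptide bearing a hydroxymethylglutaryl group also provokes cofactor breakdown while remaining unchanged, so nicotinamide overstates the product. A blank without peptide misses the extra breakdown, because the peptide triggers it.

In general, a blank removes only what happens without the sample. Anything the sample itself brings about stays in the total, and is booked as the quantity of interest.

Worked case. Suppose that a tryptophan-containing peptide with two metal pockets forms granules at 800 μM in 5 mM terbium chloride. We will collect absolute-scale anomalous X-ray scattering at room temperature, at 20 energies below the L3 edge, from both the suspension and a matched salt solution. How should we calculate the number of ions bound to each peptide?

Resonant scattering, like nicotinamide, is a total with two possible sources. Bound terbium corresponds to true product, and salt that probably gathers within the granules corresponds to the side reaction. Omit the peptide and there is nowhere for salt to gather, so subtraction leaves the binding overstated. One difference matters: peptide conversion can be measured separately to calibrate the enzyme assay, whereas intermixed phases share one form factor and give no separate scattering curves.

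A homogeneous-sphere fit awards all the metal to the peptide, and can be about ten times too high. Instead, model spheres containing peptide·Tbₓ, an independent TbCl₃ phase and water. The metal density is then xn₁ + n₂, where n₁ and n₂ are the number densities of complex and salt. Report x, stating how it depends on the bounds set for densities and volume fractions, and check it against a washed pellet's metal and peptide contents.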